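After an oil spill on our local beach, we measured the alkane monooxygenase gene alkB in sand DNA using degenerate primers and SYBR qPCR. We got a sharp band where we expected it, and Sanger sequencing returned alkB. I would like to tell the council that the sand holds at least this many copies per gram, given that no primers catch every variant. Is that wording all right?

Saying "at least" would present a possibly inflated count as a minimum. SYBR also counts unrelated products, which can share your band and be individually too rare for Sanger sequencing to reveal.

Assay unoiled sand from that beach, then deep-sequence products from high, low and unoiled samples. Identify the sequences against a general database and multiply each count by target reads / total quality-filtered reads, as a sensitivity check only. If that fraction is low or the excess over unoiled sand vanishes, redesign the primers. Until then, report apparent copies and mention possible inflation.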